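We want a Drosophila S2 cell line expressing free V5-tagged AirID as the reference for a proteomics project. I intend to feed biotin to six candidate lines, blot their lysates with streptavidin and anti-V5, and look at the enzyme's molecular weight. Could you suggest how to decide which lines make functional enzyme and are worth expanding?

The customary check is to look for the ligase labelling itself, but that can reject functional AirID. The unfused enzyme gives no detectable self-band when made in wheat extract or purified from E. coli, despite being active. Treat this as a possibility to check in fly cells.

Purify some enzyme and set up parallel reactions with and without an AviTag substrate, which must be biotin-free and distinguishable by size. Begin with 2 µM enzyme, 1 µM substrate, 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride at 37 °C. Sample at zero and 30 minutes, include substrate without enzyme, and probe for biotin and V5. The ATP amount is meant for radiolabel work, so increase it if bands are faint.

If AirID alone gains biotin, self-labelling is usable for this material. If only the substrate does, ignore the missing self-band. If neither does, examine expression, reagents and detection. Clear up any no-enzyme signal first.

Expand lines whose enzyme labels the substrate, then test proximity labelling with a bait fusion and its known partner.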